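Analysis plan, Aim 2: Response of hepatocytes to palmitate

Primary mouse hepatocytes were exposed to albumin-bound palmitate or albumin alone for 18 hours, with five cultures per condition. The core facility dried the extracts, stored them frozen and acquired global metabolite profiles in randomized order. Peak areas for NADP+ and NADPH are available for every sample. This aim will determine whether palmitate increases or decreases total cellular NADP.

The reported direction will come from new cultures. Generic extraction and storage can degrade and interconvert these cofactors, and treatment may alter those losses enough to reverse a comparison, regardless of run order. The frequency of such reversals is not established.

We will first compare the profiled change with nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. Conflicts will be flagged, but agreement will not cancel remeasurement.

Five fresh cultures per condition will receive cold acetonitrile:methanol:water (40:40:20, 0.1 M formic acid) immediately after medium removal. Because prolonged acid exposure destroys NADPH, extracts will be neutralized after three minutes on ice, using 9 µL of 15% ammonium bicarbonate per 100 µL. Cold centrifugation and targeted LC-MS, with a fresh calibration curve for each form, will follow that day.

Spare wells from both conditions will receive solvent spiked with each form separately. Recovery, defined as (spiked − unspiked) / amount added, must differ between conditions by much less than the claimed effect.

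The endpoint is summed moles of both forms divided by protein from parallel wells, reported as a fold change with its confidence interval. Any conflict with the profile will be disclosed.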